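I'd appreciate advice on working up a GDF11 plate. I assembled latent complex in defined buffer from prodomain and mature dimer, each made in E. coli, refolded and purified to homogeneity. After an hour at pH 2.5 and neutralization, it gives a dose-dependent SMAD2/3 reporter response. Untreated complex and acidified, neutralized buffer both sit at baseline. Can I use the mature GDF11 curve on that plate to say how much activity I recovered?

Yes, direct interpolation is appropriate. It can overstate activity when a complex has been only partly purified from conditioned medium, because acid may activate accompanying host factors that drive the same reporter. Such samples call for a selective antagonist and a matched mock preparation. You built yours from pure, bacterially made components, so it has never been in contact with those factors. Your buffer wells also show that the pH treatment produces no signal itself.

Fit the mature GDF11 standards with a four-parameter logistic curve. Choose the sample dilutions on its rising portion and convert each response to a concentration. Multiply by the overall dilution, remembering the volume contributed by acidification and neutralization. If the corrected values are consistent, report their mean and the variation among replicates. If the strongest dose falls on the plateau, leave it out.

State the result in mature GDF11 equivalents. It describes signaling activity and does not tell you how much dimer physically came free, since ligand can be active while still associated with the prodomain.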